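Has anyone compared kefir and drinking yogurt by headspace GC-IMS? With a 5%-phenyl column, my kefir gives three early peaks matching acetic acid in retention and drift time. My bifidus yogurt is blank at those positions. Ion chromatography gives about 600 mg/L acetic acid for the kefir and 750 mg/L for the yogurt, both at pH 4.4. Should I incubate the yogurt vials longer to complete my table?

Your yogurt has more acid at the same pH, yet lacks the peaks. That makes acetic acid a doubtful explanation for the kefir signals, so settle their identity before changing incubation. IMS can miss the acid at these levels, and yeast-containing kefir can supply convincing substitutes, with ethyl acetate at two positions and diacetyl at the third.

Reports are mixed, and some systems separate all three compounds. Check yours by running each alone, along with ethanol to locate its tails. You can also spike the kefir with acid, keeping it at pH 4.4, and see whether the peaks grow.

If they do not, provisionally reassign only those that match your ethyl acetate or diacetyl standards. Mention the overlap and fill your acid column from ion chromatography. For GC-MS confirmation, keep m/z 43 and 45 in the scan.

Where diacetyl and the acid coincide, use a polar column or, within your hardware's limits, explore drift temperatures of 60–140 °C. Pick the lowest that separates them, perhaps 120 °C, then recheck the standards and kefir.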